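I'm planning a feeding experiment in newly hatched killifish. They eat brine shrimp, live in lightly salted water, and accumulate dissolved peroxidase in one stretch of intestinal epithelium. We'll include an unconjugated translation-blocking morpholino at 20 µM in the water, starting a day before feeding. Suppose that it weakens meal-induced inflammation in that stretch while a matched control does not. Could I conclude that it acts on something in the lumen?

That inference depends on the reagent staying outside cells, yet your responding tissue takes in large dissolved molecules. In cells that drink heavily, poor membrane permeability doesn't guarantee exclusion. Much of the cargo can remain in endosomes while enough gets out to work.

The peroxidase shows that your stretch of epithelium has the first half of that route. Your result could therefore be ordinary antisense knockdown, and calling it luminal would send you after a mechanism that may not exist.

We know this delivery works in zebrafish at 6 days post fertilization. A 20 µM bath of plain morpholino, begun 24 hours before a challenge and maintained through it, causes partial knockdown sufficient to change a response. Only the pinocytic mid-intestinal enterocytes take it up, and no gavage or carrier is needed.

For killifish, treat that as the leading hypothesis. Check that fluorescein-tagged oligo marks the same segment as peroxidase, and measure the target protein there, since a translation blocker need not lower RNA. Use fluorescent microspheres in food to exclude altered intake or transit. Then run a dose series and a second, independent oligo. Local protein loss and the same phenotype from both would support knockdown inside those cells.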